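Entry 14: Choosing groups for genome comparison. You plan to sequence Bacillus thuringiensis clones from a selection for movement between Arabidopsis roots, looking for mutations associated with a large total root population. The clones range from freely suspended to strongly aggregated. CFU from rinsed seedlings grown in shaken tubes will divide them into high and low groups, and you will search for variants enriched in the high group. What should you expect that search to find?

**What to expect.** The search will reflect how many cells stay on through rinsing, and it may miss variants associated with a large but loose population. Aggregating clones can lose most of their thick biofilm during lifting and washing. They probably rank too low for total load, so some could enter the wrong group.

**Check before sequencing.** Process aggregated and freely suspended clones together. Image roots before lifting and after the same gentle rinse in fresh medium, and collect dropped clumps into the rinse. Disperse and plate the roots, rinses and culture liquid. Inspect the suspensions, because remaining clumps or chains also depress CFU. From each rinse count, subtract the culture's CFU per ml multiplied by the volume carried over. Add the remainder to the root count and see whether clones change places.

**Action.** Keep the original groups if cells disperse fully and every clone loses little or a similar share. If aggregators lose much more and the order changes, the first remedy to try is to rebuild the groups from the combined counts before sending any DNA.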